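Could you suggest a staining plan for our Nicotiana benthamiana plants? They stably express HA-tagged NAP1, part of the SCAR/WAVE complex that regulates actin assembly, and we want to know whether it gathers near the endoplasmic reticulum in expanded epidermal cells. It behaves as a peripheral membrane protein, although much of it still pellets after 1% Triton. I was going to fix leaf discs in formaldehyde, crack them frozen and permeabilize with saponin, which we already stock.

Detergent resistance in a pellet does not predict retention in a fixed cell. ARP2/3 withstands 1% Triton in microsomes but can be rinsed out of aldehyde-fixed leaves. The remedy there is early crosslinking with MBS, and nothing establishes that saponin can stand in for it. Your complex could be similarly vulnerable.

Dissolve MBS in dry DMSO. At the last moment, dilute it into 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9, avoiding Tris, glycine and thiols. Soak discs at room temperature in 400 µM MBS for 20 minutes. Move them for an hour into 200 µM MBS with 2% fresh formaldehyde and 0.5% glutaraldehyde. Wash, freeze-shatter, and permeabilize for an hour in PBS with 0.1% Triton. Quench with 50 mM glycine before adding antibodies.

This extrapolates from qualitative evidence on another complex, so run no-MBS and untagged discs at matching microscope settings. Co-stain actin, and revisit crosslinking if it labels while HA does not. Check reticulum shape in living cells, since fixation may distort it.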